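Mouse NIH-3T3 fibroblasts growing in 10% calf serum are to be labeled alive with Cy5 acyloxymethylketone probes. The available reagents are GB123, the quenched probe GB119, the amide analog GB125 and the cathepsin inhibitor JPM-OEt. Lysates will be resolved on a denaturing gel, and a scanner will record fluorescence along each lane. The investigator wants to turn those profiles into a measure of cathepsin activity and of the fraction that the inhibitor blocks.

Begin with the routes by which dye reaches a band.

In the first route, an active cathepsin reacts with the warhead. This yields a signal C at roughly 24–35 kDa and requires both enzyme activity and a reactive probe.

In the second route, probe associates with serum albumin, some of which accompanies the cells into the lysate. This yields a signal A near 66 kDa and needs no warhead. One might set A to zero because SDS should strip away unreacted probe, but this signal survives electrophoresis, for reasons that remain unknown.

Let f be the fraction of activity blocked. Ignoring other background, the lanes follow.

| Treatment | Expected signal |
|---|---|
| Vehicle | Essentially none |
| GB123 | C + A |
| Inhibitor, then GB123 | (1 − f)C + A |
| GB125 | Strong albumin alone |
| GB119 | Mainly cathepsin L, with weak albumin |

The inactive control thus has a bright band even when the reagents are sound. GB119 gives little there, apparently because albumin does not release its quencher. It reduces background but may miss cathepsin B.

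Whole-lane measurement gives C + A for activity, which is too high. It gives fC/(C + A) for inhibition, which is too low. No general value of A/C is established, so the terms must be separated on each gel.

1. Pretreat for one hour with 50 µM JPM-OEt or 0.1% DMSO.
2. Add each probe at 1 µM for four hours under both pretreatments, keeping a vehicle-only sample.
3. Load equal protein and scan the entire gel.
4. Retain bands that the inhibitor suppresses and GB125 fails to label. Investigate any GB125 signal at cathepsin sizes first.
5. For each retained band, subtract local background and calculate f = 1 − (inhibited intensity/uninhibited intensity).

Support for the second route is qualitative and confined to one probe family. With another dye, another scaffold or little albumin carryover, A may be small, so check the amide lane in each system.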